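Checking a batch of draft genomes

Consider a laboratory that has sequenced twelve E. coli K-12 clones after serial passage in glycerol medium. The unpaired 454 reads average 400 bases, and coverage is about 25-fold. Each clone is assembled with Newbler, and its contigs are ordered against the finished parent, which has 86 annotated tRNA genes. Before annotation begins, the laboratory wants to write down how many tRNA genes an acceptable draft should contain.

The starting expectation should be about 46 genes, with a provisional window of 39–53. A target of 86 would reject sound drafts, because tRNA genes are concentrated in tandem arrays and rRNA operons. Repeats longer than a read break contigs, and ordering can discard the short pieces. An affected array usually disappears entirely, so even a target that allows one copy of each repeated gene is too high. Most tRNAs in rRNA operons are also lost.

The window rests on one strain background and one pipeline, and it is not a validated threshold. To calibrate it, process several trusted assemblies identically and centre the window on their median. State whether you scan all contigs or only the ordered sequence, and run the same predictor on the reference.

Align any outlier to the reference before resequencing it. Losses at shared repeat breaks are expected, whereas a missing isolated tRNA in unique sequence needs investigation. More reads of the same length will not restore the arrays, so judge depth from coverage and contig number.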